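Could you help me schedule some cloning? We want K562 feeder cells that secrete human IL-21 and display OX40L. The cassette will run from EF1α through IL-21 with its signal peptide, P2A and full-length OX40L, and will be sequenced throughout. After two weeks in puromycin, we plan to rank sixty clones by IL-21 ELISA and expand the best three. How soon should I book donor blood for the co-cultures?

The usual fear with a joined cassette is a frameshift at the junction, but your sequencing will cover that. What affects your calendar is that a secreted product will vouch for a type II membrane protein translated just behind it. In such an arrangement, the first protein can leave the cell normally while the second barely reaches the surface. Nobody knows why. Possibly a ribosome already committed to the export channel mishandles a protein whose N-terminus belongs in the cytosol.

This happens to mouse 4-1BBL placed after IL-12 and T2A in melanoma cells. OX40L has the same orientation, but your proteins, linker and cells differ, so here it is only a suspicion. If it holds, you could spend weeks choosing excellent secretors that offer almost no costimulation.

Leave the blood unbooked until you have run a transient test. Build a second cassette with OX40L first, keeping its signal anchor and dropping its stop codon, followed by P2A and IL-21 with its own signal peptide. Treat this as your default. Compare both orders with separate plasmids at equal total DNA mass. At about 48 hours, stain intact cells for OX40L and assay the medium for IL-21. Reject any order that loses either, and count your schedule from the day you start selection with one that passes.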